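How much does a blocked response tell you, my dear student? The drug PF-4708671 inhibits the kinase S6K1 and lowers tubulin acetylation, apparently showing that acetylation needs catalysis. But it also drives up the kinase's own phosphorylation, which may remove a form that helps without catalysing anything.

Or take Legionella lacking IcmS, a helper for exporting certain proteins. By the customary harvest time, these bacteria have also degraded DotL, part of the export machine itself, so even unrelated cargo seems to need the helper. Each experiment makes a second change that hides behind the first. Now to your plan.

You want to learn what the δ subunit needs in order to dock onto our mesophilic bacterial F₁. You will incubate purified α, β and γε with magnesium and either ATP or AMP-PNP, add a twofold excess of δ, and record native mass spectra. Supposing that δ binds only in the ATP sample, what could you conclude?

You would be withdrawing one activity while trusting the supporting machinery to remain, and if that goes too, everything downstream fails with it. AMP-PNP stands where the drug and the deletion stood, and the complete ring resembles DotL. Since δ appears to bind only finished rings, you could declare that docking needs hydrolysis when δ simply had nowhere to dock.

AMP-PNP can leave reconstitution at α₂β₂γε even though ADP and ATPγS produce α₃β₃γε, so please don't let one analogue represent them all. The last pair probably tolerates less disturbance at the nucleotide site than the earlier ones. Other labs have mixed results, so check this with our protein. Add ADP and ATPγS reactions, at 2 mM with 2 mM MgCl₂ for an hour at 4 °C. Identify the largest complex in every sample before adding δ, and judge docking only where all three pairs are present.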